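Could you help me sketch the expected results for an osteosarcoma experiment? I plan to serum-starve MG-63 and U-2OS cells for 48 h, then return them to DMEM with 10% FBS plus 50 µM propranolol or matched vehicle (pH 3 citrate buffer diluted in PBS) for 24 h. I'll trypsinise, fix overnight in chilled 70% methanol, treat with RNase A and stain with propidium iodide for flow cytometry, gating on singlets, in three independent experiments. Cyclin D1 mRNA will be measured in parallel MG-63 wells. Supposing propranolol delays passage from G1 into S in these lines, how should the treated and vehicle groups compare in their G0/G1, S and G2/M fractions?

Serum starvation and release was developed on untransformed fibroblasts, and it relies on a restriction point that makes cells rest in G0/G1 without mitogens. MG-63 and U-2OS retain Rb but lack normal p16 control, so synchrony will probably be partial, especially in U-2OS. However, slower G1 exit also enriches G1 in an unsynchronised population, so this should affect the size of the difference more than its direction. A reversal would require a tight vehicle cohort to divide and re-enter G1 by 24 h, which is unlikely given the restart lag and loose synchrony.

Toxicity also deserves thought, since 50 µM far exceeds the concentration needed for beta-blockade. To mimic arrest, it would have to remove a substantial share of S and G2/M cells selectively. Modest death is more plausible over 24 h in 10% serum, and collecting floating cells and recording sub-G1 events would help reveal anything larger.

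Propranolol-treated cultures should therefore show a higher G0/G1 fraction and a lower S fraction than vehicle in both lines. G2/M should be lower or little changed, because fewer cells reach it. Lower cyclin D1 mRNA in MG-63 would fit this pattern, although a G1 delay does not require it.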